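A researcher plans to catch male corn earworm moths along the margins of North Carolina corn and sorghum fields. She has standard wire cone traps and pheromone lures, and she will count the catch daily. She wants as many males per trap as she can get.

Question 1. What should she change, and why?

She should wrap each cone and its collector in white cheesecloth, or in yellow, which can equal or surpass white. The fabric should be dyed, fixed and washed without detergent. Relying on the lure alone overlooks the fact that males also find traps visually at night, and bare wire catches fewer.

Question 2. How can she compare the options fairly?

She should lay out at least two blocks of white, yellow and bare cones at 20 m spacing. Nightly rotation for six nights, with lures swapped among traps, evens out good spots and strong lures. Dividing each type's catch by the night's total keeps one heavy flight from dominating.

Question 3. Is wrapping certain to pay off?

White does beat bare wire in her setting, but the amount can't be promised. Gains of about 1.4-fold, 1.8-fold and fivefold are all possible, and the differences are unexplained. She should plan for a modest gain, adopt a wrap that wins consistently, and otherwise stay with bare wire.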